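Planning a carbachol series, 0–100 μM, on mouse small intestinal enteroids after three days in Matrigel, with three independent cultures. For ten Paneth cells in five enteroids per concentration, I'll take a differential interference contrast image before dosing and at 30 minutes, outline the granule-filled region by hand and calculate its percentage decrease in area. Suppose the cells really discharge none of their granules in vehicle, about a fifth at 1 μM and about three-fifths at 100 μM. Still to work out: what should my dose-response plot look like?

The plot records projected area, whereas the supposed discharge is a fraction of the granule store, so the first step is to convert between them. If the granule cluster shrinks equally in all directions, remaining area scales as remaining volume to the two-thirds power. Releasing a fifth then removes about 14% of the area, and releasing three-fifths removes about 46%. If the cluster instead shortens along the cell's apical-basal axis, seen side-on, area loss approaches the true 20% and 60%.

Could projection hide the response altogether? That would require granules to disappear almost entirely along the viewing axis, or the survivors to stay spread across the original outline. Paneth granules are large, closely packed and released at the apex, so losing three-fifths should visibly shrink their territory, especially in cells viewed in profile. Geometry should therefore compress the response modestly while preserving the order of the doses.

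Refilling during the wait could also mask release, but rebuilding a granule store takes many hours, so little will be replaced in 30 minutes.

The plot should rise with concentration, from about zero in vehicle, with some tracing scatter on either side, to roughly 14–20% at 1 μM and roughly 45–60% at 100 μM. A logarithmic concentration axis, with vehicle shown separately, should give a rising, probably sigmoid curve, although these three values do not fix the plateau or EC50. The vertical axis should be labelled as percentage decrease in granule area, which will somewhat understate the fraction discharged.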